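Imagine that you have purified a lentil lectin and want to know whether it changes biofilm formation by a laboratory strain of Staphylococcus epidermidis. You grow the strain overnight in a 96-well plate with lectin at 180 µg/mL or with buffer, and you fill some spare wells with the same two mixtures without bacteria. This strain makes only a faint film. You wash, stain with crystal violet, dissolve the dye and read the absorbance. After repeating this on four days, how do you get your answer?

Use sterile medium with buffer as the blank for both cultures, and report the lectin-only wells separately.

I know it feels more careful to give the lectin cultures a lectin blank. But that assumes the protein holds the same amount of dye whether or not bacteria are there, and it may hold much more without them. With a faint film, subtracting that excess can wipe out your signal, and an inactive lectin looks like an inhibitor. Protein probably coats the plastic, and cells may digest it or compete for space. Those explanations are untested, and we don't know how widespread the problem is, so look at your own plates.

Keep all four groups on every plate, handle them alike and average the replicates. Call the cultures Cp and Cb, for protein and buffer, and the sterile wells Sp and Sb. Graph them untouched. Is Cb well above Sb? If it isn't, you have too little film to see inhibition.

Now take Sb from both cultures and test their difference, D = Cp − Cb, across your four days. Beside it, give the interference, I = Sp − Sb.

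Next, compare Sp with Cp. If the sterile wells are clearly darker, they cannot be the culture's background. Don't subtract them, and don't turn the negatives into zeros. If they are paler, you still haven't proved that the signals add.

Finally, ask how much this matters. If somewhere between none and all of the interference survives in culture, the real effect lies between D − I and D, give or take sampling error. With D near zero, say there was no detectable change in staining and disclose I. A rise smaller than I might be just protein. A clear fall can't come from extra dye. Settle doubtful cases by microscopy or by counting viable attached cells.

If I is tiny beside the effect you care about, either blank will do. Otherwise, separate blanks need evidence that cells leave the background unchanged.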